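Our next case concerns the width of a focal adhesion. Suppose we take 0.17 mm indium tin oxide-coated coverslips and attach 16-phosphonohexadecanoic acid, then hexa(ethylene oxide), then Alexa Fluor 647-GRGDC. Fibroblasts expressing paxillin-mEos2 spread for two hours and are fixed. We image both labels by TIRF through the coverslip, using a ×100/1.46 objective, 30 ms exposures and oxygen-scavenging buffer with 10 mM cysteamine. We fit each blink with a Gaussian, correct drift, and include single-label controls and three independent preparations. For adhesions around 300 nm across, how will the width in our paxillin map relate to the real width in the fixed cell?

We should recover very nearly the real width, with a 300 nm adhesion appearing roughly 300–310 nm across.

Each mEos2 blink typically gives us a few hundred photons, enough for a localisation precision of roughly 20 nm, or a blur of about 50 nm at half maximum. Treating the profiles as Gaussian, we add the widths in quadrature and obtain about 304 nm. The tag adds only a few nanometres of positional uncertainty, and we have corrected drift.

We might wonder whether the indium tin oxide costs us enough photons to spoil this. Quenching is strongest within about 10 nm of the conductor, whereas paxillin lies tens of nanometres above it, beyond the monolayer, integrins and membrane. The coating also transmits roughly 85–90% of visible light. Since localisation error scales approximately with the inverse square root of photon number, that loss costs us only a nanometre or two. Even halving the photon count would give a width near 308 nm, so we can read the adhesion's width directly from our map.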